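Anyone running binding assays would assume that label displaced by excess unlabelled antibody fragment had been on the receptor. Attach a cell-penetrating peptide to the tracer, though, and the competitor can displace some even from cells thought to lack that receptor, perhaps by disrupting nonspecific contacts. Being blockable does not establish where a signal comes from.

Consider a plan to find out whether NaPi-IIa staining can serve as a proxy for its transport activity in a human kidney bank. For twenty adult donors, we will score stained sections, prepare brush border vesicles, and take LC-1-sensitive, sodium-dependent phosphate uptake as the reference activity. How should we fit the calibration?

The reference is again whatever one blocker takes away, so it inherits every process which that blocker disturbs. LC-1 is our competitor, NaPi-IIa our receptor, and transport through NaPi-IIb and NaPi-IIc our unwanted displaceable signal. The calibration would read high. If that extra transport varies among donors, we might also reject a good stain for correlating poorly.

A binding assay can be corrected with receptor-negative cells, but our bank offers no equivalent, and we must change drugs. LC-1 inhibits the whole SLC34 family, exaggerating the human NaPi-IIa share by about 20–40 percentage points. Divide each preparation among vehicle, NaPi-IIa-selective BAY-767 and LC-1, with doses titrated up to 100 µM and KCl blanks for each. Fit BAY-767-sensitive uptake against staining, one point per donor. List the gap between inhibitors separately as NaPi-IIb/c, and LC-1-resistant uptake as non-SLC34.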